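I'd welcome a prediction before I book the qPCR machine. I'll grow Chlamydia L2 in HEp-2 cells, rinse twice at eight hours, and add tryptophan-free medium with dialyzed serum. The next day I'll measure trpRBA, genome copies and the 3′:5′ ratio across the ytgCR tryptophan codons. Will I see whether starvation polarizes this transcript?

Your controls and your question concern different responses, and a control that trips easily can pass while the real target stays below threshold. An antibody that identifies a receptor variant on donor immune cells, for instance, can barely stain engineered cells carrying it, probably because they display less.

Your two starvation markers resemble that reassuring donor control. Expect strong trpRBA induction, fewer genomes and a misleadingly unchanged ratio. Medium withdrawal can deliver those markers without ytgCR polarity, probably because leftover host tryptophan sustains tRNA charging, so they can't support a negative.

Add wells with 120 µM indolmycin in the tryptophan-free medium. Confirm with interferon-gamma, titrating around 0.5 ng/mL. Judge both by whether ytgD:ytgA, an established polarity readout, sinks below its level in replete wells.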